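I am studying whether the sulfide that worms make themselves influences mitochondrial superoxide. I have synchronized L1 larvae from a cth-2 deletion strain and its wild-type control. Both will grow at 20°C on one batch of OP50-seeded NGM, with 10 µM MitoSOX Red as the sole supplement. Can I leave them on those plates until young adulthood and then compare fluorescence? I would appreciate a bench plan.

Yes, you can grow them on the dye from L1 onward. Trouble with this arrangement arises when an added compound interferes with the probe, as the sulfide donor sodium GYY4137 can by quenching MitoSOX on a shared plate. Your groups differ by genotype and your plates contain no donor, so you need neither a compound compatibility test nor a separate staining stage.

1. Prepare the plates together, calculating 10 µM MitoSOX over the total agar volume. Use the same bacterial culture throughout and protect the plates from light, so that both strains encounter the same probe supply.
2. Put similar numbers of larvae on each plate. Raise some of each strain without dye as well, to measure their autofluorescence.
3. Grow the animals in darkness at 20°C until young adulthood. If the mutant develops more slowly, match the groups by stage.
4. Move them to seeded plates without dye for one hour to clear probe from the gut.
5. Mount both strains in the same way. Choose settings that avoid saturating the brightest animals, keep those settings fixed, and alternate strains during the session.
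6. Outline the terminal pharyngeal bulb in raw images, preferably without knowing the genotype. Subtract the mean value for unstained animals of the same strain.
7. Repeat with independently grown populations, and use those populations as your biological replicates.

For each replicate, divide the mutant's corrected mean by the wild type's corrected mean to obtain relative fluorescence. Measure membrane potential in sibling animals, since depolarization lowers MitoSOX uptake in any experiment. If potential is comparable and staining is clearly above background, read a reproducible difference in the usual way, as evidence of altered mitochondrial oxidant levels, and support it with an independent redox readout.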